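A microbiologist would naturally assume that a sensor which works in culture will work in an animal. Yet a fluorescent signalling sensor can make one strain of squid symbiont form small, loose groups instead of large clumps, possibly because that strain expresses it heavily.

Similarly, some fluorescent labels for actin, the protein that drives cell movement, change the speed of fat cells in fly pupae, even when images look normal. In both cases, measuring alters the behaviour measured.

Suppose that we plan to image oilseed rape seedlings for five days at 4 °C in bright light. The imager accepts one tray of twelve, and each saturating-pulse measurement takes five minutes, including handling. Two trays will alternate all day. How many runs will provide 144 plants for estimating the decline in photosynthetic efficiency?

The arithmetic gives six, but assumes that a seedling can be probed every ten minutes without changing. The pulse, like those labels, acts on the working system, and replication cannot remove a bias common to every plant. Here it could exaggerate the decline.

In chilled, brightly lit Arabidopsis, pulsing more often than hourly can be substantially inhibitory despite adding little light. The evidence is slight, and for rape this is only a suspicion. Schedule twelve trays in hourly rotation, space permitting, and keep dark relaxations near two minutes, since longer ones may cause stress. Include extra plants measured only before dawn, and slow the rotation if the hourly plants show lower predawn Fv/Fm.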